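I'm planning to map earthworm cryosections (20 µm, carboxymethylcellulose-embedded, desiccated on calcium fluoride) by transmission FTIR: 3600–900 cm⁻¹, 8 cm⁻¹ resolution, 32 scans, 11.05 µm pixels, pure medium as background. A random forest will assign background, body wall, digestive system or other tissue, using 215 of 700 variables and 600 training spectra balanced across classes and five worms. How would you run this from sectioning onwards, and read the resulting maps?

Transmission FTIR records each pixel's bulk chemistry, so the forest separates tissues by their proportions of protein (1650 and 1545 cm⁻¹), lipid (2925 and 1740 cm⁻¹) and carbohydrate (1150–1000 cm⁻¹). Referencing against medium slightly depresses the regions near 1600 and 1060 cm⁻¹, but the dried film is thin and every pixel in a map shares the offset, so classification should hold.

Cut at about −20°C, thaw-mount, desiccate, and keep adjacent sections for H&E staining. Purge the instrument, collect the background and map. Correct baselines and normalise consistently, keeping total absorbance as a check on empty pixels. Use the histology to label 30 spectra per class per worm. Validate by leaving out one worm at a time, selecting the 215 variables within each fold, then train on all five.

Expect a protein-rich ring of body wall around a central digestive region, with other tissue between and background outside. Boundary pixels will have split votes because they contain mixtures. Read coherent regions as anatomy, and check isolated pixels against the stained section.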